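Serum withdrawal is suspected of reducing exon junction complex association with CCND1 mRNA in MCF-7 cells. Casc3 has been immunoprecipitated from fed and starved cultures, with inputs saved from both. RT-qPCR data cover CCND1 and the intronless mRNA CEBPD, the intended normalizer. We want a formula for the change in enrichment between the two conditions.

Let starvation multiply CCND1 recovery by a and CEBPD recovery by c. Their ratio changes by a/c. Because Casc3 also binds intronless RNAs weakly, both may fall, and when a = c the loss disappears.

We need a denominator independent of Casc3. Run a matched nonimmune antibody on each lysate and define E = CCND1 percent input with anti-Casc3 / CCND1 percent input with that control. The desired change is E_starved/E_fed.

Evidence differs across protocols, so test CEBPD itself. It qualifies as unbound only if recovery remains near control before and after Casc3 depletion.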